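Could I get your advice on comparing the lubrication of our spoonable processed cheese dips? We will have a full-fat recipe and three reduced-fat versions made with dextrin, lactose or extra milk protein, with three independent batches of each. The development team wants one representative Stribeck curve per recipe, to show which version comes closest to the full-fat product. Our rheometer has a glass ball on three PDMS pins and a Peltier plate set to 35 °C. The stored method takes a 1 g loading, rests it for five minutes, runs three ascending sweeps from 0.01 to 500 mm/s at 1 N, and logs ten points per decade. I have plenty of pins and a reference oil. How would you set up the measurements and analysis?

Your geometry, load and temperature are reasonable for comparing these dips, and ten points per decade will resolve the curves well. Five minutes should bring 1 g close to temperature. The slowest points may reflect elastic deformation of the pins more than sliding, but that is usually recognisable and affects only the start of the curve.

My main concern is that averaging the three sweeps would treat them as measurements of the same material. By the end of the first, the dip has been sheared at up to 500 mm/s. A spoonable paste may be pushed away without flowing back, while fat can coalesce on the PDMS, protein can deposit and water can evaporate. Later sweeps may therefore describe a residual film, and your recipes are likely to leave different films. The full-fat dip might become more slippery as it releases oil, while the protein version might become rougher. I cannot tell how large these shifts will be, but they could change which recipe looks closest, and an average could match none of the actual curves. Keeping only the later sweeps because they agree better has the same weakness.

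The first sweep includes some settling of the contact, but it is nearest to the product as eaten, and that settling should be broadly comparable on new pins. Reused pins could carry absorbed fat into a reduced-fat measurement, and reference oil could contaminate them similarly.

I would run the stored method with fresh pins for every loading, reserving a separate set for the oil, and analyse the sweeps separately by their order. Build each representative curve from the first sweeps of the three batches, showing the batch spread, and rank recipes by their mean absolute difference in log friction from full-fat over the sliding range. If the third sweeps give a different ranking, tell the team that the match depends on how much the dip has been worked.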